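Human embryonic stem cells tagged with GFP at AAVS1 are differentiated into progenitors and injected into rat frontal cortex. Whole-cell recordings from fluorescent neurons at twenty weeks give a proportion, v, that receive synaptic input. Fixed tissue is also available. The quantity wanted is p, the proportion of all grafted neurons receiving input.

Differentiation can silence GFP even at this locus, leaving only a fraction f of neurons visible. Let u be the proportion with input among the remainder. Adding both groups gives

p = f × v + (1 − f) × u.

Hence p − v = (1 − f) × (u − v). If darkened neurons are more mature and better connected, v understates p. That premise is plausible but unproven. Obtain f by scoring native GFP in neurons selected through STEM121 and MAP2 staining, and obtain u by patching nonfluorescent neurons subsequently verified as human.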